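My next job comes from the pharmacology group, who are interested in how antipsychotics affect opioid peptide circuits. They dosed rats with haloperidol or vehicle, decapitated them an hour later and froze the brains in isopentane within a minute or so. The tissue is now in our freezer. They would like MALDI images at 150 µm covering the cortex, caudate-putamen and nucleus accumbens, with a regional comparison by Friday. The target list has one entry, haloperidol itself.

I should use the snap-frozen brains as supplied and run our ordinary drug imaging workflow.

The mention of opioid circuits did make me pause. When the targets are endogenous peptides such as dynorphins or nociceptin, freezing leaves their degrading enzymes capable of further damage, and the brain needs stabilizing at 95 °C before it is ever frozen. Here, though, the only target is haloperidol. It has no peptide bonds for a peptidase to cut, so I have no reason to request new animals or heated tissue.

My steps will be these:

1. I will let the brains equilibrate in the cryostat at about −20 °C and cut 12 µm sections at matching anatomical levels.
2. I will thaw-mount dosed and vehicle sections together on conductive slides, dry them in a desiccator and take optical scans. Neighboring sections will be saved for staining.
3. I will spot a haloperidol dilution series onto spare vehicle sections to establish the detection limit and linear range.
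4. I will spray deuterated haloperidol evenly over the slides and apply matrix, keeping the spray dry enough that the drug does not spread.
5. I will calibrate the instrument and acquire in positive ion mode at 150 µm, randomizing the section order.
6. I will confirm the drug peak by its mass and by tandem MS against the standard, and check that it is missing from unspotted vehicle tissue.
7. I will divide the drug intensity by the deuterated standard's intensity in each pixel to correct for regional ion suppression.
8. I will outline the three regions from the anatomy, average within each, and compare them with the rat as the unit of replication.

Friday's report will contain the images, regional values and calibration curve. The remaining tissue can go back to −80 °C.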